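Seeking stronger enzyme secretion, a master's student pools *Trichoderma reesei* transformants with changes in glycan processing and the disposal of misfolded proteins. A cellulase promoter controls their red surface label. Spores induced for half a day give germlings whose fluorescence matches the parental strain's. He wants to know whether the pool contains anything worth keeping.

**Does the match rule out improved clones?**

No. These pathways probably constrain output only once secretion becomes heavy, although that explanation is unconfirmed.

**What should he do next?**

He should induce pool and parent mycelium on cellulose for roughly three days, prepare protoplasts in 1 M sorbitol, and sort those exceeding parental brightness. Continued overlap calls for a longer induction.

**Won't digesting the wall erase the label?**

No, enough signal persists for sorting. Its location is uncertain, so he must regenerate the clones and measure the enzyme they release.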